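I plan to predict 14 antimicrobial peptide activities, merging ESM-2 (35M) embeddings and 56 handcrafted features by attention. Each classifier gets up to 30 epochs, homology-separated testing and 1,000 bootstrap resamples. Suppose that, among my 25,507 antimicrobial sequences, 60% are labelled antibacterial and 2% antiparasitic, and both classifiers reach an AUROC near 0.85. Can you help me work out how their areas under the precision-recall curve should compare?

The antibacterial classifier should have a much larger area under the precision-recall curve, roughly 0.89 against 0.15 to 0.20 for the antiparasitic one. These estimates assume normally distributed scores with equal spread in positives and negatives, and test sets that keep your overall label frequencies.

AUROC is independent of prevalence, but precision depends strongly on it. With an AUROC of 0.85, recovering half the positives costs a false-positive rate of about 7%. Among 1,000 peptides, that means 300 true antibacterial hits and about 28 false ones, or 91% precision. For antiparasitic activity, it means 10 true hits and about 69 false ones, or 13% precision. Averaging precision over all recall levels gives the areas above.

Report each area beside its chance baseline, 0.60 or 0.02, which shows that the antiparasitic result is still around nine times chance. Expect its bootstrap interval to be wider too, since you have only about 510 antiparasitic sequences and only some will be in the test set.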